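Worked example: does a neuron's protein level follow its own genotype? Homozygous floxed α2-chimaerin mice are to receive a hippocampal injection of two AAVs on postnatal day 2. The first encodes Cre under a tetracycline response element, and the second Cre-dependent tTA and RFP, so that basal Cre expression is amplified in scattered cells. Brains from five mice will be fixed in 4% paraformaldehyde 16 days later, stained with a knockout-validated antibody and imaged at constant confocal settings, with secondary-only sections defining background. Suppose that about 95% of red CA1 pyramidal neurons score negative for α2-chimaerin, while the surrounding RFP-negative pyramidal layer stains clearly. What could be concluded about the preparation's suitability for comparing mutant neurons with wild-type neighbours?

Let's start with what red means. RFP reports that Cre has recombined the viral reporter, while the antibody tells us whether the protein has actually gone. Those could diverge if excision failed or old protein lingered, but with about 95% of red cells negative, that gap is small. The knockout-validated antibody and clear staining in the same sections make failed staining a poor explanation.

Now we turn to the neighbours. Could basal Cre delete the gene without turning a cell red, particularly one that received only the first virus? It could, but to spoil the comparison it would have to remove the protein from a substantial share of them. We would then see a patchy or depleted pyramidal layer around the injection, and instead it stains clearly. Unamplified Cre expression is weak, so occasional hidden recombinants are possible, but widespread loss is unlikely.

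So we can conclude that the preparation is suitable for comparing mutant CA1 neurons with their neighbours at postnatal day 18. Red reliably marks α2-chimaerin loss, and the surrounding cells retain the protein and serve as functionally wild-type controls. The roughly 5% of red cells that still stain would only slightly dilute a phenotype, and we can exclude them by staining.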